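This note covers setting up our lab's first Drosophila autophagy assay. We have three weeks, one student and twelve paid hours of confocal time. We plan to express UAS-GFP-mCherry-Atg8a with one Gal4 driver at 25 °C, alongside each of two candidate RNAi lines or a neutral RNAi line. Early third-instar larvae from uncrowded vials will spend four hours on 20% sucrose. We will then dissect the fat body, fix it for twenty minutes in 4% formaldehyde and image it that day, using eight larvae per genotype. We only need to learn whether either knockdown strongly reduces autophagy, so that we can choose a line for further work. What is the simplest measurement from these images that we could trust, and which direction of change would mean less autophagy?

The obvious measurement is the number of mCherry puncta per fat body cell, with fewer meaning less autophagy. GFP is quenched in acidic autolysosomes while mCherry persists, so the reporter ordinarily distinguishes yellow autophagosomes from red-only autolysosomes. Several things could make that reading misleading.

Fixation is the first. Formaldehyde collapses pH gradients, and GFP that was quenched but not degraded may fluoresce again in neutral buffer. Some autolysosomes could therefore look yellow, and same-day imaging would not prevent this. That weakens a red-only count or colour ratio, but leaves total mCherry puncta largely unaffected.

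A late block is the second. Failure of fusion or degradation can leave many puncta despite reduced flux, so an unchanged or raised count cannot clear a candidate. Failed fusion tends to give small puncta, and failed degradation enlarged ones, often strongly green. Because the candidates' functions are unstated, this remains possible.

Other worries are answered by the design. Early third instars from uncrowded vials should have little developmental autophagy, and four hours on sucrose induces a strong response. The neutral RNAi controls for Gal4 being shared between two UAS constructs. Twenty-four larvae in twelve hours allows thirty minutes each, which is ample for a few fields.

The measurement to use is therefore total mCherry puncta per unit cytoplasmic area, regardless of GFP, from single optical sections at nuclear level. Apply identical settings and one threshold to coded images, and average to one value per larva. A large fall relative to the starved neutral control means less autophagy, and the line with the greater fall is the one to pursue. Controls should show abundant bright puncta, and a strong early block mostly diffuse signal. Confidence is high for such a block, but lower for a late one.

The one precaution is to treat a line with persistent puncta as unresolved until freshly dissected, unfixed tissue shows whether red-only puncta are lost relative to controls.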